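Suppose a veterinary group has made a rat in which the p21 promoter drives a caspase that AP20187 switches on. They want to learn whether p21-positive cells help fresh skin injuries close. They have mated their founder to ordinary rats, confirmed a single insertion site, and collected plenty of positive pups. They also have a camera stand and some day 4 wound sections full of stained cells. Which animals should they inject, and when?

I would breed another generation first. Those pups carry one transgenic allele, which may supply too little caspase and give you a false negative. Mate carriers together and select homozygotes, whose genomic qPCR dosage is double their parents'.

Then inject at wounding, however impressive day 4 looks. Mouse skin makes p21 from stored message in about ninety minutes, and those cells matter most early. Track area against baseline for three days.

Even in mice, the evidence is slim and labs disagree, so check your rats by counting p21-protein-positive cells at 24 hours, layer by layer.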